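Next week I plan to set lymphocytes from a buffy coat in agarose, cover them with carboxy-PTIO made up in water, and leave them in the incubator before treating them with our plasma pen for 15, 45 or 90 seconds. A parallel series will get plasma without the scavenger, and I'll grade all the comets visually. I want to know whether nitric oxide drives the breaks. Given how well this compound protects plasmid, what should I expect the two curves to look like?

I should add scavenger-only slides that never see plasma, and read those before interpreting either curve. My scavenger curve may well start high and stay flat. In embedded human lymphocytes, half an hour at 37 °C with carboxy-PTIO from a 1 mM distilled-water stock produces roughly 60% damage unaided, and exposure hardly moves it. My plan is close to that, so the plasmid result is no reason to expect short tails.

The damage might require cellular processes, or it might occur only in cells stressed by water. Results also differ from lab to lab, with some other cells and assays showing no extra damage or even less, so I'll measure my own baseline as follows.

1. I'll make four kinds of unexposed slide: buffer, water vehicle, scavenger and a positive control. They will share the main run's cell preparation, dose, agarose and incubation.
2. I'll compare their uncorrected scores. If water is worse than buffer, the vehicle needs fixing. If scavenger is worse than water, the compound is contributing damage.
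3. I'll keep any high baseline visible on the plot. Unsubtracted, a high, flat line shows that applying the scavenger produced the score. Subtracted, it would look as though I had blocked the plasma completely.
4. If the compound contributes damage, I'll begin by trying less of it or less time. That isn't guaranteed to help, so I'll rerun the unexposed slides.
5. I'll verify that any reduced dose still protects plasmid, without treating that as proof that it works in lymphocytes.

With a clean scavenger-only baseline, I'll read the gap between my curves as protection in the ordinary way. With a high baseline, or none, the gap can't answer my question, and I'll enter nitric oxide's role in these cells as undetermined.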